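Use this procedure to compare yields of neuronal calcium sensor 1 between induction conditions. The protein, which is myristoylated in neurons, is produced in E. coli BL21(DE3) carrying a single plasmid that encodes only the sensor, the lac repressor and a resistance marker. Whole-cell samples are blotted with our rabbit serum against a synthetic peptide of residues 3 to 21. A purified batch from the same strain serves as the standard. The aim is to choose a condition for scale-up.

Sera against unmodified N-terminal peptides can underdetect a protein when its Gly2 carries myristate. Here, however, the host has no N-myristoyltransferase and the plasmid supplies none. Samples and standard are all unmyristoylated, so ordinary quantification with this serum is appropriate.

1. Record each culture's optical density and lyse equal amounts of cells in SDS buffer, so that the lanes are comparable.
2. Run the samples beside five twofold dilutions of the standard. Keeping them on one gel limits differences in transfer and development.
3. Stain the membrane for total protein, because uneven loading or transfer would distort the ranking.
4. Probe with the serum and capture an unsaturated image, since saturation hides differences between strong bands.
5. Subtract background and read each sample from the standard curve. Dilute and rerun any that exceed it, because extrapolation is unreliable.
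6. Divide each amount by the culture volume represented in its lane. This gives yield per liter, from which you can choose the best condition.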